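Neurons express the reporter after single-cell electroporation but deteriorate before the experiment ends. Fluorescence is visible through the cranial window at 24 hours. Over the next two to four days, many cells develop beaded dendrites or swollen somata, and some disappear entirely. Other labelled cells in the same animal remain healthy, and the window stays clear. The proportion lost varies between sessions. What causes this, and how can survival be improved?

My best bet is that the cells are getting too large a dose, either of plasmid, causing toxic overexpression, or of current, causing injury they never recover from. Pipette size and contact change both, which would explain the variation between sessions. Healthy neighbours and a clear window argue against infection or a general surgical problem.

Your existing images are the quickest way to separate these. If the cells that died were the brightest at 24 hours and initially looked normal, suspect overexpression. Reduce the plasmid to about 30 to 50 ng/µl, or halve it if you're already there. If that isn't enough, swap CAG or CMV for a weaker promoter such as synapsin.

If they swelled during pulsing or already looked abnormal at 24 hours, suspect electrical or mechanical injury. Start around −10 V with 0.5 ms pulses at 50 Hz for 0.5 to 1 second, and give only one train. Use consistent pipettes, approach until resistance rises by about 20 to 30%, avoid suction and withdraw slowly. Including 50 µM Alexa dye lets you check that the soma fills promptly and keeps its shape.

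If losses follow a particular DNA prep or solution batch, endotoxin or incorrect osmolarity becomes more likely. Use endotoxin-free DNA in fresh, filtered internal solution, and check that the final mix is about 285 to 295 mOsm and pH 7.3. Phototoxicity is the other candidate, particularly if the most heavily imaged cells die. Use the lowest workable power and keep early checks brief.

Next session, compare your current protocol with reduced DNA and with gentler pulses in the same animals, using several mapped cells per condition. Image only half of each group between days one and seven to test for light damage, and score healthy survivors per cell attempted. If losses persist, try a plain EGFP plasmid to check for construct toxicity, or switch to dilute AAV-Cre with a Cre-dependent reporter if you needn't choose individual cells.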